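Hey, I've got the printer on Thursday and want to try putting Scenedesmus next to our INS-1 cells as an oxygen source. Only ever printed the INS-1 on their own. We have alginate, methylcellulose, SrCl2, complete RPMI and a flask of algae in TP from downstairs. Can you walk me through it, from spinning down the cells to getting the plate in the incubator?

I'd print two separate inks close together, both 3% alginate and 9% methylcellulose, or your usual INS-1 recipe if that differs. Before Thursday, sterilise the materials, check the algae for bacteria and set up an LED in the incubator, since algae consume oxygen in the dark. Also make fresh, sterile TP with 0.75 g/L sodium nitrate replacing the ammonium chloride, which harms INS-1. These numbers are starting points.

1. Dissolve the alginate overnight in saline. On Thursday, stir in the methylcellulose and let it swell for about two hours.
2. Count the algae, spin at 1,000 g for five minutes and wash once in saline. Allow 10 million cells in 100 µL per gram of ink.
3. Harvest the INS-1 last and spin at 200 g for five minutes. Use your usual density, or 5 to 10 million in 100 µL of RPMI per gram.
4. Fold each suspension gently into its own paste and load two cartridges, avoiding bubbles.
5. Print small, four-layer INS-1 grids, each ringed by algae with minimal contact, through 410 to 610 µm conical tips. Start near 80 kPa and 10 mm/s, then find the lowest pressure that gives continuous strands.
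6. Cover with sterile 70 mM SrCl2 for ten minutes.
7. Remove the bath and immediately submerge the constructs in the fresh TP for a full five minutes, which INS-1 should tolerate. Scenedesmus moved straight into RPMI-based medium can look fine but die over several days, and a quick rinse helps little.
8. Replace the soak with 2 mL per well of a 12-well plate, using three parts complete RPMI to one part fresh TP. Keep the serum, mercaptoethanol, other supplements and algal trace elements at their usual final concentrations and leave out pen/strep, as streptomycin damages chloroplasts.
9. Incubate at 37 °C with 5% CO2 and roughly 30 to 50 µmol photons/m²/s. Use red light, since blue and white generate peroxide in RPMI and can kill INS-1. After an hour, change the medium and check a spare well for lamp heating.

Include INS-1-only and algae-only prints, plus a dark co-culture plate, and check viability on days one and four. With only one printhead, swap cartridges rather than mixing both cell types in one ink, as direct contact may reduce algal survival. Treat this as a compatibility run, because an oxygen benefit may only show under hypoxia.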